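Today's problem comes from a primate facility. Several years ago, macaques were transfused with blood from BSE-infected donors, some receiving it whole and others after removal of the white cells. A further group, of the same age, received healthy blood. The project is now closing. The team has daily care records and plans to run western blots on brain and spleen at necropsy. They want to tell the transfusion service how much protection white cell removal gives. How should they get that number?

Above all, take the entire spinal cord from every animal and stain it for prion protein, or PrP. That includes the controls and the animals that look well. After intravenous exposure to infected blood, deposits can be confined to the cord, where immunohistochemistry finds them and blots fail. In mice, disease can even be transmissible with no detectable abnormal PrP. Such forms are relatively commoner after plasma than buffy coat, so removing white cells might change the disease into one the planned blots miss.

Before necropsy, record any limb or tail weakness. Then collect the brain with its stem, the spleen, and the cord with its dorsal roots. Fix half of the brain and spleen, and freeze the rest. Fix cervical, thoracic and lumbar cord, freezing only short pieces between, because lesions can be segmental.

Blot frozen brain and spleen after proteinase K digestion. Whatever the answer, immunostain all fixed tissues, having validated your pretreatment on positive and aged negative cord. Have a blinded reader grade spongiform change and neuronal vacuolation on haematoxylin and eosin sections, region by region, against thresholds from the controls.

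Now sort the animals. Resistant PrP or specific deposits anywhere mean infection, with spinal-only and symptom-free cases listed separately. Unexplained neurological signs or excess lesions alone mean suspected disease. Exclude other causes and bioassay frozen tissue if necessary, since negative PMCA or RT-QuIC cannot clear these cases. Write "no infection detected" only when signs, lesions and abnormal PrP are all absent. Without cord histology, an otherwise negative animal is indeterminate.

Finally, protection is one minus the depleted group's attack rate divided by the whole-blood group's. Calculate it, with confidence intervals, for blot positives, all infected, and infected plus suspected. Shrinking protection suggests atypical breakthrough. The macaque evidence is thin, so let that comparison be your check. Whether people develop these forms is unknown.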